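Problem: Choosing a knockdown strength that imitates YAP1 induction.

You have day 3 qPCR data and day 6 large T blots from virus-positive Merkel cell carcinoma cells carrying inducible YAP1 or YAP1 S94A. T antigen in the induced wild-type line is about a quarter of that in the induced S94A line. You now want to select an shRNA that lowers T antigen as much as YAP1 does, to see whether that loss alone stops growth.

Solution: Recalculate the target before choosing a 75% knockdown. S94A cannot bind TEAD properly, but it can raise T antigen, so your ratio may combine a fall in one line with a rise in the other. If wild-type halved expression and S94A hypothetically doubled it, you would see one quarter, yet the matching knockdown would be 50%. A stronger hairpin could cause an arrest that the real decrease would not.

Repeat the induction alongside a GFP line made with the same vector, keeping uninduced cultures of all three. Calculate L = log2(induced/uninduced) for each. Then obtain W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), and apply two-sided tests. Your original ratio reflects W − M.

Set the fraction to knock down at 1 − 2^W, and confirm the match on large T blots. Evidence for the mutant-driven rise comes from very few cell lines, so measure M instead of borrowing a correction factor.

To check whether large T loss contributes to YAP1-induced arrest, also restore it from a constitutive promoter. Expect partial rescue that requires RB1 binding.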